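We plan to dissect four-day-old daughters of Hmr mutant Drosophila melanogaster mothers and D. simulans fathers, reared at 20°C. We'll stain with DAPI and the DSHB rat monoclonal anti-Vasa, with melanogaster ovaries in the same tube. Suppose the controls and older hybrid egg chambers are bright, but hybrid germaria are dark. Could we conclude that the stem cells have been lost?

Most people would suspect failed staining, but bright controls from the same tube dispose of that. My concern is that one narrow signature must reveal something that comes in two versions. Any version lacking the signature gets recorded as absent. Peptide chemists meet this when fibrils made of β-sheets lack the standard X-ray peak, possibly through unusual packing, and are declared free of sheets.

Your signature is the antibody's binding site, and your versions are the parental Vasa proteins. You could therefore report loss where germ cells remain.

This monoclonal recognizes melanogaster Vasa but not simulans Vasa. In the one such cross examined, only the simulans protein is detectable from the germarium through stage 3, so bright older chambers are no reassurance. You could conclude only that the germaria lack detectable melanogaster Vasa. Restain with an antibody that you have shown to label germaria of both species, and set the exposure on hybrid germaria. Add anti-alpha-spectrin, and identify stem cells by a round spectrosome together with a position in the niche.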